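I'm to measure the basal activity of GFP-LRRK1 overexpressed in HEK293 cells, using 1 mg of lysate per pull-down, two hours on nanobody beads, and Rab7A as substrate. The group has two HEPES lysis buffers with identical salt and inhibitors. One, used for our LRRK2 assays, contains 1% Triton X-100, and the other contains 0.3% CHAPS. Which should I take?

I want to know how active the enzyme is, but I'll only measure it after hours in a solution designed to take cells apart. Whatever dissolves membranes can also loosen the contacts that keep a protein working. Capture needs only an intact tag, and a blot needs only the polypeptide, so an impaired enzyme can pass both. I can't choose on yield.

Here the beads could come out well loaded from either buffer while one preparation phosphorylates much less Rab7A. I would then record a low basal activity that was really my own doing.

Which detergent does this has to be known for each enzyme, and LRRK2 is no guide. LRRK1 from 1% Triton is recovered normally but has low activity, whereas 0.3% CHAPS or the more expensive 1% digitonin keeps it closer to recombinant enzyme. Triton may break up an active multimer, though that is untested.

So I'll lyse on ice in CHAPS and keep Triton out of the washes: two with 500 mM NaCl, one with 150 mM, and one in kinase buffer. Since the evidence is thin, my first run will include matched dishes in each detergent and recombinant LRRK1, compared as (phospho-Rab7A / total Rab7A) / LRRK1 signal. CHAPS extracts only about half as much cellular Rab7A, so I'll keep the Triton bottle for direct lysate blots and use CHAPS for the kinase assays.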